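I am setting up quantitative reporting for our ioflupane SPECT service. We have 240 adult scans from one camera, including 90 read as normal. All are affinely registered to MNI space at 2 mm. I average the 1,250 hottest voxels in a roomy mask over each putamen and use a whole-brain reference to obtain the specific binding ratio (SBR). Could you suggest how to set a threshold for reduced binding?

The natural first move is to take the normal mean and subtract two standard deviations. With your present values, that threshold would partly sort patients by head size. Striatal volume increases only as about intracranial volume^0.4, whereas affine registration enlarges everything in the head by the same factor. Small heads thus acquire oversized striata, of which 1,250 voxels sample only the brightest part. Their SBR reads high and can conceal disease, while large heads read low. Differences above 10% can arise from ordinary variation in head size, so deal with this before choosing a threshold.

1. Retrieve each matrix A and make sure it maps native millimeters to template millimeters. Remove voxel-size factors and invert it if necessary. Calculate DET = |det(A[:3,:3])|.
2. Look at a few small and large heads. The small ones must have the higher DET. Typical values are near 1.4, spanning about 0.9 to 2.0.
3. Give each scan its own count, **N = round(1250 × DET^0.6)**. This is the change that reduces the bias, because N now follows registered striatal volume. A DET of 1.1 gives 1,324 voxels, and 1.8 gives 1,779. Each mask needs ample room beyond your largest N.
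4. On each side, calculate SBR = (mean of the N hottest voxels / whole-brain uptake) − 1, and retain the lower value.
5. Derive your threshold from the 90 reprocessed normal scans. Their values will be roughly 10% lower, so any earlier limit is obsolete.
6. Regress normal SBR on DET for both versions. Look for a weaker positive slope, a tighter normal distribution, and cleaner separation from the reduced scans.

Some slope will probably survive, as the exponent describes the whole striatum in older adults and may undercorrect the putamen. Expect a modest diagnostic gain, with better sensitivity and perhaps slightly worse specificity. Validation is limited, so complete step 6 before issuing reports.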